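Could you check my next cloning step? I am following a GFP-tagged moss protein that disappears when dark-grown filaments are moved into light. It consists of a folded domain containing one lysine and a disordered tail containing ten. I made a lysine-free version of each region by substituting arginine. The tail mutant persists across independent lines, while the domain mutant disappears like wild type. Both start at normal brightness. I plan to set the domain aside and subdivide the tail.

Go ahead and subdivide the tail. A negative domain mutant deserves suspicion when it carries several substitutions, since some may cancel the stabilizing effect of another. Your domain has only one lysine, so that construct is already a single-site test, with no accompanying changes to conceal anything. You can take it to mean that this lysine is not required for light-triggered loss.

Divide the ten tail lysines into two or three groups and mutate each group in an otherwise wild-type protein. Image them alongside wild type and the full tail mutant, before illumination and at a fixed time afterward. For every independent line, record the fraction of comparable cells that keep their signal, and trust persistence that recurs across lines.

Narrow down whichever group persists. Once you suspect a residue, test it alone against a construct carrying the other substitutions. If no subgroup persists, combine groups, because tail lysines may stand in for one another.

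Finally, confirm that the stabilized protein is in its usual compartment. You will need biochemical evidence before describing any of these residues as a ubiquitin acceptor.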